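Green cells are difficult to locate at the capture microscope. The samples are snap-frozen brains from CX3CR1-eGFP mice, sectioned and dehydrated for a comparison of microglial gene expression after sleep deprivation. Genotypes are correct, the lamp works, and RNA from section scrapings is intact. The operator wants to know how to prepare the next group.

Plain freezing usually leaves soluble eGFP dim. Avoid switching to paraformaldehyde, which lowers RNA yield and quality. Instead, perfuse new animals with 20 ml of PBS and then 20 ml of 20% sucrose in PBS. Immerse the unfixed brains overnight in chilled 30% sucrose, then freeze in −40 °C isopentane. Bright cells should stay recognizable through ethanol and xylene, with a RIN above 8 achievable. Evidence comes from a single laboratory, so verify both on one fully dried slide. This remedy does not cover brains already frozen without sucrose.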